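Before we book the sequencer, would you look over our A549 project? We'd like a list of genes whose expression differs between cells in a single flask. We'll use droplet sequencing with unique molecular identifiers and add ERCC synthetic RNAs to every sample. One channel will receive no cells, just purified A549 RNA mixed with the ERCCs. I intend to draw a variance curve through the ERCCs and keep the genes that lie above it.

Let the cell-free channel choose your curve. In some droplet controls of this kind, ERCCs are noisier than cellular genes, which are nearly Poisson (variance equals mean) after allowing for droplet totals. An ERCC curve then overstates technical noise. Labs' results differ, so check yours.

1. Sum the A549 counts, N_i, in each of the n control droplets. Unequal totals produce most of the apparent excess in raw control variance.
2. For each gene and ERCC with counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Plot V/M against mean count, μ, comparing the two groups at similar counts.

If both sit near 1, use V = M. If only the ERCCs are high, drop them and still use V = M. If the genes clearly exceed 1, fit V/M = 1 + φμ to genes alone, with φ measuring extra noise.

This control misses noise from cell lysis, so try a stricter cutoff first in your cells. Rank genes by V/M and prioritize those clearly above 1 + 0.01μ, or your fitted curve if higher.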